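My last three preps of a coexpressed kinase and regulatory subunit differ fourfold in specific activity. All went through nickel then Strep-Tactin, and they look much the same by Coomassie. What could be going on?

My best bet is that the preps differ in activation loop phosphorylation. It varies with induction time, temperature and phosphatase exposure, and is usually invisible by Coomassie. I would consider these causes, in order:

1. Phosphorylation differs. Compare the preps by intact mass, Phos-tag gel or a phosphospecific blot. If the kinase autoactivates, add an incubation with 1 mM ATP and 10 mM MgCl2 for 30 to 60 minutes at room temperature between the columns. Otherwise, include its upstream kinase. If the weak prep has extra, possibly inhibitory phosphates, treat with lambda phosphatase and remove it before activating.

2. Some complex is aggregated or has lost its partner. Soluble aggregates pass through both columns, and even with a tag on each subunit, dissociation during washing can skew the ratio. Run analytical gel filtration and see whether extra regulatory subunit rescues activity. A final sizing step usually fixes this.

3. The protein is deteriorating in storage. Suspect this if the oldest prep is worst. Flash-freeze single-use aliquots with 10% glycerol and 0.5 mM TCEP, and keep them at -80 °C.

4. The concentrations or buffers differ. Similar bands at equal nominal loading rule out a fourfold concentration error, but nucleic acid or carried-over salt could contribute. Look for an A260/A280 near 0.6 and desalt everything into one buffer.

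The quickest test is to assay all three on the same day, with and without ATP preincubation (plus upstream kinase if needed), matching the final ATP concentration. Take time courses, because a lag suggests autoactivation during the assay. If the activities converge after preincubation, phosphorylation is your answer. If they already agree without it, the variation was in the assay. If the gap remains, go to gel filtration.

Should all that look normal, titrate with a tight-binding inhibitor to measure the active fraction and report rates per active site. Keep aliquots of your best prep as a reference for every future batch.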